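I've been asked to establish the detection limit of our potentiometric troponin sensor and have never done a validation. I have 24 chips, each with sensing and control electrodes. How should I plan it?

I'd measure the limit of blank first, then the detection limit, following the approach in CLSI EP17. Call the result preliminary, since that guideline asks for 60 blank and 60 low-level results per lot.

Assuming single-use chips, allocate six to calibration, eight to blanks, eight to a low concentration and two as spares. Use your intended matrix, such as troponin-free serum, and fix the incubation, wash and reading times. Each chip gives one result: the sensing electrode's change minus the control's.

Plot the electrodes separately on your first blanks and top standard, because protein contact can shift even a BSA-blocked control, adding or hiding signal. If it does, try conditioning a spare chip overnight at 4 °C in 10 nM lysozyme in 1× PBS. This nanobody treatment may not suit your surface, so confirm a flat control and preserved troponin response before validating with it throughout.

Start with standards around your expected limit, or try 1, 10, 30, 100, 1,000 and 10,000 ng/L. Choose a low concentration giving roughly three to five blank standard deviations above background. Spread the blanks and low samples over three days, running a few blanks first to guide that choice.

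Working in millivolts, with responses taken as positive, the limit of blank is the blank mean plus 1.645 standard deviations. Add 1.645 times the low sample's standard deviation, then convert through the calibration to get the detection limit. Avoid extrapolating a logarithmic fit below your standards, which gives unrealistically low limits.

If only a research estimate is needed, blank mean plus three standard deviations is common and frees chips for replicate standards. Either way, use fresh dilutions in low-binding tubes, because troponin adsorbs readily.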